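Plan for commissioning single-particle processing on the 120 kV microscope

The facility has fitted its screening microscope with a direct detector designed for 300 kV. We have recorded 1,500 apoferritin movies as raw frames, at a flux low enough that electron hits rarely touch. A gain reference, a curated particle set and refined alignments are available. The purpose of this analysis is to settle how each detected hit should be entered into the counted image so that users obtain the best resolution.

The proposed rule treats hits according to their area. Small hits receive a sub-pixel centroid, while a large hit covering N pixels contributes 1/N to every one of them.

A universal centroid is unsuitable because large hits carry faint peripheral charge, attributed to backscattering, that biases the calculated position. Their brightest pixel appears to remain near the point of entry. The expected order for large hits, from best to worst, is therefore even spreading, brightest pixel, weighted centroid and unweighted geometric centre. Spreading wins because poorly located electrons then add less high-frequency noise. This order is known for a single detector model and needs confirming on ours.

1. Extract hits as connected pixels in thresholded, gain-corrected frames.
2. Build a centroid-counted map for each hit size, matching the number of hits and reusing the same particles and alignments. Define hits as large from the size at which the half-map Fourier shell correlation (FSC) falls off sharply, starting with five pixels as the working value.
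3. Reconstruct the large hits alone under each of the four rules to confirm their order.
4. Tune the spreading by assigning each pixel I^p/ΣI^p, where I is its intensity. Retain the uniform setting, p = 0, unless another value is clearly better.
5. Combine small and large hits. With alignments unchanged, compute SNR = 2FSC/(1 − FSC) and divide by the all-centroid value in each shell. Expect an advantage of roughly a fifth at half Nyquist, growing at higher frequencies. Knife-edge measurements can be too unstable for this check.
6. Process the recounted movies afresh, beginning with motion correction, so that alignment benefits too.

The final resolution may shift only modestly, particularly if chromatic aberration is limiting, so acceptance will rest on the SNR curve.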